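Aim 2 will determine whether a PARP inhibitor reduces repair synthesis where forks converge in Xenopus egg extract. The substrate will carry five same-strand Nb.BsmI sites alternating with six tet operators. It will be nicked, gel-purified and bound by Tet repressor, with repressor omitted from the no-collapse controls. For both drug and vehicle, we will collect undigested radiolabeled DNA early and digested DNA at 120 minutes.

Completion becomes undetectable in this extract when forks converge on five Cas9 H840A targets. Our five nicks are enzyme-free and repressor-protected, an arrangement that supports control-level synthesis in the same system, so the standard analysis applies.

We will estimate collapse from early linear (L) and circular (C) monomers as f = 2L/(L + C). The late nick-spanning fragment will be normalized to a control fragment and the no-collapse reaction. We will then compare drug and vehicle by their excess over the no-repair expectation, 1 − f/2, adjusted for replication efficiency.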